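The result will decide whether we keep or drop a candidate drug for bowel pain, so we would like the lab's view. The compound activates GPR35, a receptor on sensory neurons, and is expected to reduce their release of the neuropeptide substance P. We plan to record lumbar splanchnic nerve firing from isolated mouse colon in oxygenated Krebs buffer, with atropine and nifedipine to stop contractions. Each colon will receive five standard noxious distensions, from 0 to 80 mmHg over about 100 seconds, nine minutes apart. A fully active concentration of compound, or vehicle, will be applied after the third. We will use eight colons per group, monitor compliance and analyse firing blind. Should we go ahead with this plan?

For this compound to reduce firing by the proposed route, substance P must be released during distension and must contribute appreciably to the recorded spikes. I doubt that second step in a healthy colon. Stretch opens mechanosensitive channels in the afferent endings directly, without needing a peptide intermediate. Substance P mainly amplifies responses through neurokinin receptors when the endings are chemically stimulated or the tissue is inflamed. Its effects through muscle contraction will also be largely suppressed by atropine and nifedipine. The compound could therefore block release completely and barely change firing.

The preparation's history may narrow that window further. Peptide is made in cell bodies, which are absent from the isolated colon, so whatever the first three distensions release cannot be resupplied. NK1 receptors also internalise after activation. I cannot tell how much signalling would fade, but any loss would come before the drug arrives. Vehicle controls account for ordinary rundown, yet they cannot restore a component that has disappeared.

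Could altered wall stiffness imitate analgesia? With contractions blocked and compliance monitored, that seems well covered. Eight colons per group, each with its own baseline and analysed blind, should reveal a large effect, and the concentration is fully active. More colons would not help if the targeted process is barely operating. GPR35 might reduce excitability directly, making a positive result informative, but a negative one would be ambiguous, and that is the result that would end development.

I would not use this plan unchanged for a keep-or-drop decision, because I think a false negative is a substantial risk. Keep the preparation, but after the third distension apply compound or vehicle, followed by a TRPA1 agonist to evoke substance P release and sensitise the remaining responses. Include an NK1 antagonist group to establish that this sensitisation depends on substance P at that stage. Only if the antagonist works and the compound does not should the result count towards dropping it.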